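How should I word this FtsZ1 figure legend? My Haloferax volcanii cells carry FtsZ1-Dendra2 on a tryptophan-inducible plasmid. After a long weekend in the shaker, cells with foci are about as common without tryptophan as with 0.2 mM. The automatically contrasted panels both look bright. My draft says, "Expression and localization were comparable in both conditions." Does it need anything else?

Measure the foci before claiming either. Stationary leak typically gives several small spots, while continuous induction gives one roughly ten times brighter, even when equally many cells have them. Automatic contrast hides this. Compare background-subtracted intensity, size and number at identical, unsaturated settings, and show a shared scale plus a labelled, brightened uninduced panel.

Then regrow both in their respective fresh media, imaging every six hours until hour 18. Leak spots should disappear by around hour 12. Bright survivors are probably aggregates, so reduce induction. These figures have limited support, so quote your own.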